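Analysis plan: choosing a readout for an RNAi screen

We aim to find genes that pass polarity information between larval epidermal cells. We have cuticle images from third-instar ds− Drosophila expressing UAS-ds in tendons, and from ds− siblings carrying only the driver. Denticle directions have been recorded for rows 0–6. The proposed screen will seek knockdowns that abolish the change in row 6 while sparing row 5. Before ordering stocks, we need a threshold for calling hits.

The threshold will rest on the part of the row 6 shift that requires Ds–Ft binding. Distant rows can differ from a mutant baseline even when no bridges can form, so the existing comparison could launch a screen for a relay that does not exist.

**Additional crosses.** We will drive the identical construct in ft− larvae and raise ft− driver-only siblings, matching backgrounds. This second baseline is necessary because the two mutants have different starting patterns.

**Scoring.** A blinded observer will calculate (anterior − posterior)/(all denticles, including sideways ones) per row and larva. We will begin with five larvae per genotype and set final numbers from their variance.

**Primary estimate.** For each row, we will report the following with a confidence interval across larvae:

(ds− expressing − ds− baseline) − (ft− expressing − ft− baseline)

**Decision.** Screening will proceed only if row 6 retains a shift toward the tendon, row 5 also responds, and their changes track each other. Adjacent ft− rows must show no clear repolarisation. Hits will then be defined by loss of the corrected shift. Otherwise, we will postpone the screen, although weak relay would remain possible.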